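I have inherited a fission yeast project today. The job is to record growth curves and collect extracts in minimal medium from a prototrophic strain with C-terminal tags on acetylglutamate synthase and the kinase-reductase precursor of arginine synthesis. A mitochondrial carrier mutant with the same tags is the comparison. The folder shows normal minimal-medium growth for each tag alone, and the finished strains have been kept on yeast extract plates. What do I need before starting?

I have no evidence yet that the finished strains make enough arginine, since yeast extract supplies some. In budding yeast, C-terminal tags on the corresponding proteins, Arg2 and Arg5,6, can be tolerated separately and cause auxotrophy together. I am tempted to argue that cleavage frees the kinase from its tag, but that argument fails in exactly that case. Whether fission yeast behaves similarly is something I must test.

I also cannot let one background stand for the other. In budding yeast, losing the carrier Sam5 can rescue that pair while making tagged Arg7 with Arg5,6 fail.

So I need untagged, both single-tagged and double-tagged strains in each background. I will wash them, adjust to OD 0.5, and spot tenfold dilutions on rich medium, minimal medium, and minimal with 1 mM arginine. If only a double fails and arginine rescues it, I will confirm that in independent isolates, then move a tag and retest. Supplementing would leave the defect in my extracts. Strains that pass must also keep growing after redilution in liquid minimal medium before I scale up.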